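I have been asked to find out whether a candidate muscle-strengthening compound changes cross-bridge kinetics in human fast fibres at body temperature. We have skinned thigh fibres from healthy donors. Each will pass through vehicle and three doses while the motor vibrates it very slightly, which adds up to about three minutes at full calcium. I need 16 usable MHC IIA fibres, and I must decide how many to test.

Fast fibres have a reputation for failing when warm, but that seems to depend on handling, so tripling my numbers would probably waste tissue. I will fix the ends with glutaraldehyde, clip onto the fixed regions, activate once at 15°C, and warm to 37°C relaxed. Oscillations will stay at 0.05% of fibre length. I can then expect about 5% exclusions, or 12% cautiously, so 16/(1 − exclusion fraction) means testing 17–19 IIA fibres. The evidence is narrow and does not cover this compound, so I will check tension around every sweep and reject losses above 10%.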